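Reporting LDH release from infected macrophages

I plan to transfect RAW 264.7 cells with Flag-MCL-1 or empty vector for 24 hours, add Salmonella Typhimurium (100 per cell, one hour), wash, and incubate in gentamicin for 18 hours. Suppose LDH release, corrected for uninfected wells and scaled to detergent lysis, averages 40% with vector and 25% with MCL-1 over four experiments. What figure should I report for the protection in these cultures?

Let's start with the arithmetic. Release falls from 40% to 25%, which is 15 percentage points, and 15 divided by 40 is 37.5%. Now we can ask whether any step distorts that.

RAW 264.7 cells often transfect poorly, so could too few express MCL-1? That would dilute protection, but we have already observed a difference, and we are asking about whole cultures. Dividing by transfection efficiency would give a speculative per-cell figure that answers a different question.

The transfection reagent and plasmid DNA can also injure or activate macrophages, but both arms receive them, and uninfected wells account for background leakage and serum LDH. Gentamicin and any phenol red are shared too, while the bacteria should contribute little activity beside the macrophages. Detergent supplies our denominator, so provided each transfection has its own lysis wells, differences in cell number are covered. To explain the whole effect, we would need a 1.6-fold mismatch in that scaling, and nothing suggests one.

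Finally, the wash removes LDH released during the first hour, along with loose cells. Salmonella can kill quickly, so we cannot claim to have counted all death since infection. We still have a valid comparison of release over the following 18 hours.

We should report about a 38% relative reduction in infection-induced LDH release, from 40% to 25% of the detergent maximum, over the 18 hours after washing. We give the interval from the four paired experiments and make no correction for transfection efficiency.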